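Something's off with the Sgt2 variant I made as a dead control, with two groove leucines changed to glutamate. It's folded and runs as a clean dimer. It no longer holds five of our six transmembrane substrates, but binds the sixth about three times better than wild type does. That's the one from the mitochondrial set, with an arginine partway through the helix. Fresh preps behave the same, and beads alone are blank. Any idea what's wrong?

Probably nothing is wrong with the protein. I think you've changed its specificity. The glutamates make the groove unfavourable for ordinary hydrophobic helices, but one may pair with the arginine in your sixth substrate, which wild type accommodates poorly. That would explain both the five losses and the gain.

The main alternative is that the extra negative charge attracts the basic flanking residues common in mitochondrial substrates, perhaps without the helix entering the groove. Your folding, fresh preps and blank beads make a preparation or resin artefact unlikely.

I'd test it in this order:

1. Change the arginine to leucine and to alanine, and compare both against wild-type and mutant Sgt2. If pairing is responsible, the mutant should lose its advantage. This is the most informative single experiment.
2. Neutralise the basic flanking residues separately, keeping the arginine. Losing binding only here points to flank attraction. While you clone, compare roughly 100, 300 and 500 mM salt, though a buried ion pair may resist salt, so this is only a hint.
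3. Put an arginine at the equivalent position in a substrate that stopped binding. Restored binding would be strong evidence for pairing. Try two or three neighbouring positions, because the helix may sit in a different register.
4. Make the two single glutamate mutants to find which one matters, and a double glutamine version to separate charge from polarity.

Titrate Sgt2 before quoting the threefold figure as an affinity change, and measure soluble substrate in each reaction, since capture assays also reflect competition with aggregation.

For a dead control, use Sgt2 lacking its C-terminal substrate-binding domain, which keeps the dimerisation and TPR domains. If you need full-length protein, try lysine or arginine at the same two positions and recheck folding and all six substrates. Your current variant remains a usable control for the other five, and it's worth keeping, because a confirmed charge pair would help locate the helix in the groove.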